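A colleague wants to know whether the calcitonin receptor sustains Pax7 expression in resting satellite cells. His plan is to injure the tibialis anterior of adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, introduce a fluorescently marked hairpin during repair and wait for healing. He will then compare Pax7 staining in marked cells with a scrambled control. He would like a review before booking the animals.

I would drop the injury, because low Pax7 after repair could reflect faulty self-renewal instead of faulty maintenance. RCAS does infect dividing cells preferentially, but the tail-vein route labels enough TVA-expressing satellite cells in this muscle, left intact, to assess a knockdown.

That outcome isn't uniform across labs, so he should try control virus first in a few TVA-positive and TVA-negative animals. Use concentrated, titered RCASBP(A) with mCherry and scrambled shRNA on days three, four and five after tamoxifen, and collect muscle three weeks after the final injection. This timing works, without being a proven optimum.

The essential addition is uninterrupted EdU during the injections and for several days after. The virus might be catching rare dividing cells, which would bring his original ambiguity back.

If labeled Pax7+ cells are numerous enough, depend on TVA and mostly lack EdU, he should run the knockdown without injury, matching control titer and confirming receptor loss. Otherwise, he should delete the receptor with Pax7-CreERT2.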